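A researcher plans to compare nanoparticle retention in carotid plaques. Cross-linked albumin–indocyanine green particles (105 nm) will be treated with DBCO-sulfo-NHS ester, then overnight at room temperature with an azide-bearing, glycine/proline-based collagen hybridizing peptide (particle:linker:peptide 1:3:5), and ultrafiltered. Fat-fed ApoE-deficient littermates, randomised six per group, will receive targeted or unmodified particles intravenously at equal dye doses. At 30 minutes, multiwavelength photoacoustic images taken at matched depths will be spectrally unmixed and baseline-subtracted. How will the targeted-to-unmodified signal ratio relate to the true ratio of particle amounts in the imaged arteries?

Linear unmixing works best for absorbers such as haemoglobin, whose spectra are fixed and whose signals scale with amount. Indocyanine green is less dependable, because binding and aggregation change its spectrum. Your comparison, though, mainly needs it to behave alike in both preparations.

Could coupling break that equivalence? It would have to alter the surroundings of a substantial share of the dye. Your stated ratio gives at most three peptides on a particle containing roughly thousands of albumins, and neither peptide nor linker absorbs in the near infrared. Even if the ratio is per albumin, most dye lies within the cross-linked matrix, so a large spectral change is unlikely.

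The targeted particles also undergo overnight incubation and ultrafiltration, which could remove or degrade some dye. At equal dye doses, a 10% loss per particle would mean injecting about 11% more particles and understating the particle ratio by 10%. Albumin binding considerably stabilises the dye, however, so I would expect a modest effect, well short of the halving needed to hide a twofold difference in particle amount. Matched depths and baseline subtraction should likewise keep light attenuation and blood background from favouring either group.

You should expect the signal ratio to approximate the true ratio of particle amounts, provided both signals are clearly above baseline. Comparing the final stocks' spectra and dye loading would confirm the calibration. At 30 minutes, those amounts include particles still circulating through the imaged artery as well as those retained in plaque.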